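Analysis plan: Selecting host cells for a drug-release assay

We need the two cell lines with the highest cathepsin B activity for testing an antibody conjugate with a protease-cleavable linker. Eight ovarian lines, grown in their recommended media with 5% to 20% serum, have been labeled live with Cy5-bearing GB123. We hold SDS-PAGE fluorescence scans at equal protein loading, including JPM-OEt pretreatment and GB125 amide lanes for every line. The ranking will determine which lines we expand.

Lines will be ranked on the cathepsin B band alone, provided that JPM-OEt suppresses it and GB125 fails to label it. Ranking by overall fluorescence could instead select the cultures that carry over the most serum, since non-quenched probes can tag albumin without warhead chemistry and the signal remains after electrophoresis. We therefore expect a prominent band around 66 kDa in active and amide lanes alike. We will exclude it from the ranking and measure it in each line, as its share is unpredictable. Quenched GB119 would reduce this band but might not detect cathepsin B.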